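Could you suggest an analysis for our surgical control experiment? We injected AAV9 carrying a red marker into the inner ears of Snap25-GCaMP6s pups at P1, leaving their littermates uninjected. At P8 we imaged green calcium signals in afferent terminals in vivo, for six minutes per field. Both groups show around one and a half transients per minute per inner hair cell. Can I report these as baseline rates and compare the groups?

Yes, go ahead. Severe undercounting is a concern when a neonatal virus supplies the calcium indicator, because weak expression can leave small transients buried in noise. Your indicator comes from the Snap25-GCaMP6s line, and the virus supplies only the marker.

Keep ΔF/F0 peaks above twice the trace's standard deviation and wider than 200 ms at half maximum. Combine each hair cell's terminals, count peaks within one second once, and divide by six minutes. Report the uninjected rate as baseline, then estimate the group difference and its confidence interval with animals as replicates.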